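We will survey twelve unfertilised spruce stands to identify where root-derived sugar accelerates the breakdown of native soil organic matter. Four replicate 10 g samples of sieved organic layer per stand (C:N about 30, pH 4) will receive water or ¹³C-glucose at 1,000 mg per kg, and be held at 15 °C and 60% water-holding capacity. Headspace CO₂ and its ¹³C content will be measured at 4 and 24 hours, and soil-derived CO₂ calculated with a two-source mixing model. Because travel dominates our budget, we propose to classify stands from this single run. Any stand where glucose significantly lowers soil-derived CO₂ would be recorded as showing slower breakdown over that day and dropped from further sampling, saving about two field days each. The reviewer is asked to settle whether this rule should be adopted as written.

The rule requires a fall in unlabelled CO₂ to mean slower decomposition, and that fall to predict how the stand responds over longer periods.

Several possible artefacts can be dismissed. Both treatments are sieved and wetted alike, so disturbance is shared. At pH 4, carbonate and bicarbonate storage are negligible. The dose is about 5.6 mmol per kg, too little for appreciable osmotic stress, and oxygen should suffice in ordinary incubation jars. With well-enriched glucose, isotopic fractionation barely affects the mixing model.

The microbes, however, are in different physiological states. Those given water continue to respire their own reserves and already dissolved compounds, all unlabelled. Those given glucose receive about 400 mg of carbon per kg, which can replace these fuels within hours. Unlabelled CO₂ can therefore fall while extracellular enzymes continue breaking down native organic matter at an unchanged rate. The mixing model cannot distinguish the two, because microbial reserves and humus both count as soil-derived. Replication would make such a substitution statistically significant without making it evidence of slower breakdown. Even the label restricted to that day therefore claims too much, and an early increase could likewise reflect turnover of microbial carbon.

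Could the error fall preferentially on the stands the survey seeks? Where sugar relieves a shortage of energy and leaves nitrogen limiting, microbes have reason both to stop burning native carbon and to extract more native nitrogen. Unfertilised material with a C:N near 30 is a plausible setting for that combination. Its frequency cannot be predicted, but the rule would score such a stand backwards and then prevent any correction. Further gas sampling would retain the same dependence on microbial fuel choice.

The rule should therefore not be adopted as written. Classification should also require gross nitrogen mineralisation, measured during the same day by ¹⁵N pool dilution, because net ammonium change confounds production with uptake. Parallel 10 g samples of every replicate should receive water or glucose together with about 3 mg of nitrogen per kg as labelled ammonium, at matched moisture. Separate sets should be extracted with 50 mL of 1 M KCl at 0, 4 and 24 hours, and ammonium concentration and enrichment measured. No additional journey is needed.

Carbon and nitrogen responses should be reported separately against the water controls. A fall in both supports slower breakdown that day and permits dropping the stand. Opposite responses warrant keeping it, although extra ammonium alone does not prove faster decomposition.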